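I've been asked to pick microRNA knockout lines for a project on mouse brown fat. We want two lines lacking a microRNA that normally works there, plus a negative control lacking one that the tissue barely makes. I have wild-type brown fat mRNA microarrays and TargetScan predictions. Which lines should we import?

Above all, I must choose the control by measuring the microRNA itself. Highly expressed targets would be a tempting shortcut, but on mouse tissue arrays, microRNAs with raised targets are not detectably scarcer than those with unshifted ones. My "control" could delete a working regulator.

Lowered targets do indicate greater average abundance in mouse tissues other than heart. I'll therefore draw the two experimental candidates from families whose conserved TargetScan targets sit below all expressed predicted targets. Then I'll order all three lines on the strength of validated RT-PCR measurements.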